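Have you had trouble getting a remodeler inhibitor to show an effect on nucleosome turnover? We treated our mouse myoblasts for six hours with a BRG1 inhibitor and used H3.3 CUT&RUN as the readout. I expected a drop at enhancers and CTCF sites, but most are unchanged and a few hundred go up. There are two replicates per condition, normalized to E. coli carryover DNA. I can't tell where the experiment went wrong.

The experiment may have worked. H3.3 CUT&RUN measures how much H3.3 is present, and that can stay constant while exchange slows, because deposition and eviction both fall. I'd consider these explanations, in order:

1. The readout is missing the effect. BRG1 inhibition lets nucleosomes fill in accessible enhancers, which could also explain your gains. Measuring turnover needs a pulse of new histone, such as inducible tagged H3.3.

2. Many of your sites don't depend on BRG1. CTCF sites rely mainly on the ISWI ATPase SNF2H, so little change there is expected. Analyze enhancers separately, concentrating on those that are BRG1-bound and lose accessibility.

3. Normalization is obscuring a modest change. E. coli carryover can be noisy, and two replicates give little power. Check whether scale factors agree between replicates, then reanalyze with background-bin normalization. If the gains vanish, treat them as unconfirmed. Next time, add a fixed proportion of Drosophila cells before bead binding.

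4. Inhibition was incomplete. Six hours is ample, as accessibility falls within an hour, but the dose or stock could be off. BRM014 at 1 µM is a reasonable starting point and also inhibits BRM, which could otherwise compensate.

The quickest discriminator is ATAC-seq or ATAC-qPCR after one and six hours of treatment. If enhancers close while CTCF sites stay open, the drug works. If your H3.3 gains coincide with closing sites and rising total H3, nucleosome filling is the likely explanation. If nothing closes, titrate fresh inhibitor or try the degrader ACBI1, confirming BRG1 loss by western blot.

For the repeat, pretreat for one hour, induce HA-H3.3 with doxycycline in the continued presence of drug, and collect at about two, four and six hours. Use three replicates, measure total H3 alongside, and match confluence, since crowded myoblasts start differentiating. Check that the inhibitor doesn't reduce tag induction. If it does, or you'd rather not build a line, use CATCH-IT metabolic labeling.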